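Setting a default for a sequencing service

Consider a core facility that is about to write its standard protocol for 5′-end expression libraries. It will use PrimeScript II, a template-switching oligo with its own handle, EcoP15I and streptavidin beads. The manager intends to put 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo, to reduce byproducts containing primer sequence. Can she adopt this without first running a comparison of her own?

Yes. Her enzyme, modification and separate handle match the conditions under which bench experience supports the practice. With biotin on the switching oligo alone, she should expect byproducts from the unmodified oligo-dT primer, and biotin-TEG on that primer suppresses them. The size of the gain is unknown, so she should quote clients no figure. Poly(A)-end fragments can also bind the beads, so the final PCR must run from the ligated adaptor and the switching oligo's handle. She should make biotin-TEG on both ends the default for reverse transcription and the first PCR.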